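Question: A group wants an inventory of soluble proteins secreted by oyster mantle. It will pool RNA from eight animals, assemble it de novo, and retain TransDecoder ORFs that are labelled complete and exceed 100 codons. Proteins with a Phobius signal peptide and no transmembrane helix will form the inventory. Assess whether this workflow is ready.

Model answer: The workflow treats a predicted boundary as known, then makes an irreversible selection that depends on it. Where two classes share a feature and differ partly in its location, an error in the boundary can turn one class into the other.

Signal peptides and membrane helices are both hydrophobic. "Complete" means only that an ORF has a start and a stop, and TransDecoder may have chosen a start upstream of the true one. Phobius can then call the signal peptide an N-terminal helix, making the inventory too short. Dropping 5′-partial ORFs adds to the loss, since some contain whole proteins.

The group should include those partials and postpone filtering. Proteins lacking a signal peptide but having an early helix (within about 70 residues, as an unvalidated guide) should be shortened to the closest methionine upstream of that helix and resubmitted to Phobius. Those now showing a signal peptide join the first positives, with a flag. Removal of helix-containing proteins comes last.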